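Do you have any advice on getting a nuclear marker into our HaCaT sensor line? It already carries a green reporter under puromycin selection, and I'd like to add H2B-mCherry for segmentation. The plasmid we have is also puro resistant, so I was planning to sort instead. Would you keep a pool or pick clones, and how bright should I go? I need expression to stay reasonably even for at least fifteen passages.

I'd sort a pool with low to medium mCherry. Sorting gets around the shared puro resistance, and a pool avoids the quirks in growth and differentiation that individual HaCaT clones can have.

If your plasmid is lentiviral, transduce with 4 to 8 µg/mL polybrene, aiming for 20 to 30% positive cells so most carry one copy. If it isn't, I'd get a lentiviral or PiggyBac version, because HaCaT transfect poorly and random integrants often silence. EF1α or PGK generally holds up better than CMV.

Expand for a week, then sort double positives, using parental and green-only cells to set gates. Take a three- to fivefold window around the middle of the mCherry population, dropping the brightest 10 to 20%, as excess H2B can disturb mitosis. You only need enough signal to segment at a gentle exposure. HaCaT clump, so trypsinise thoroughly, filter and use a 100 µm nozzle. Collect at least 100,000 cells.

Recheck after two or three weeks and sort again if the spread has widened. Confirm that doubling time and sensor response match the original line, then freeze plenty of early vials. Puro won't specifically maintain mCherry, so check by flow every five passages and thaw afresh if it drifts.

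If the pool keeps losing expression, switch to a blasticidin or hygromycin vector, or pick and compare three clones.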